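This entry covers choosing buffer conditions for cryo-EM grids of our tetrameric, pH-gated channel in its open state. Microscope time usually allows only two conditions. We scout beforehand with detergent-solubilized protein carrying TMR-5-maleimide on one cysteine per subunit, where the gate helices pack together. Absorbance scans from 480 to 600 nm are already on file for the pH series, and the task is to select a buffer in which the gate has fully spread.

Choose the buffer from the anisotropy plateau. Picking the weakest 520 nm band could send closed channels to the microscope. That band reports stacked dyes, and a tight gate can prevent short-tethered dyes from aligning, so stacking may increase on opening.

1. **Label two batches.** Use 0.05–0.1 and 0.4–0.6 dye per subunit. At labeling fraction p, the share of tetramers with k dyes is C(4,k)p^k(1−p)^(4−k). Labeled channels will therefore carry mostly one dye in the first batch and mostly several in the second.

2. **Titrate both.** Record A520/A554, mean emission wavelength and r = (IVV − G·IVH)/(IVV + 2G·IVH). V and H denote polarizer orientations, excitation first, and G = IHV/IHH corrects detection bias.

3. **Require nearly constant sparse readings.** A drift means that the buffer or local environment is affecting individual dyes.

4. **Locate where the heavy batch's r rises and levels off.** Homo-FRET between TMR molecules, half efficient at about 44 Å, lowers r. Losing that extra depolarization is our evidence of spreading.

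5. **Compare mean lifetimes across batches and buffers.** They must agree, because quenching or transfer to dark dimers can raise r without any separation.

6. **Fit anisotropy decays with two exponentials.** Share the slow tumbling time between batches within each buffer, since the particle is the same. Unresolved fast transfer appears as missing initial anisotropy, and this loss should diminish on opening.

7. **Fit a separate sigmoid to each readout.** Midpoints may disagree, so check them against functional data and give anisotropy priority. Do not derive distances without modeling dimers and the labeling mixture.

8. **Freeze two conditions well onto the high-anisotropy plateau.** The midpoint would give a mixture of states.

Keep the absorbance ratio as a quick state check only after calibrating it on known open and closed samples. Reversed stacking has little evidence behind it, its mechanism is unconfirmed, and another site or linker may behave differently.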